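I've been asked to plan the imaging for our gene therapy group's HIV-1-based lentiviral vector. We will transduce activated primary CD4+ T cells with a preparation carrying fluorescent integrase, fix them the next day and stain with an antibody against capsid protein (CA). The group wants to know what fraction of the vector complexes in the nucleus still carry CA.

Each stained spot arises only where antibody reaches CA. With VSV-G pseudotyped, integration-defective HIV-1 in these cells, nuclear CA stays largely hidden unless both PF74 and methanol are used, so routine staining undercounts it. That's unproven for vectors, but it's my starting point, checked against each treatment alone and neither. PF74 can move and open capsids, so location, integrity and DNA exposure need drug-free wells. For the count, I'll give 15 µM PF74 for 2 hours after nuclear entry, fix, permeabilize and extract in ice-cold methanol for 10 minutes.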